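Weak and strong enzymes can restore the same sluggish growth to an old yeast deletion strain. The host itself sets a ceiling, possibly because earlier engineering rearranged its chromosomes, and anyone ranking enzymes by growth wrongly calls them equivalent.

In fission yeast, certain genes favour their own inheritance by poisoning spores that lack them. A laboratory stock can quietly acquire an antidote gene during routine crosses, so that a potent poison gene looks feeble. In both cases, a property of the stock is assigned to the thing being tested.

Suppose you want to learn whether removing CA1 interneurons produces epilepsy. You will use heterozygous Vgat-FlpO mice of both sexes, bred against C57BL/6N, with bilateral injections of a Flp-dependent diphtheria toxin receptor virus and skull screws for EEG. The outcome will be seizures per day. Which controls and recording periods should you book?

Here too, an inherited stock is trusted to be normal for the very trait being scored. The driver line corresponds to the yeast, and seizures to growth or inheritance, but here the error inflates the effect. These heterozygotes can seize after injection and implantation with no ablation, so a contrast with FlpO-negative littermates cannot convict cell loss. Impaired inhibition is a possible explanation, and rates may differ outside the one colony known.

1. Randomize carriers to receptor plus toxin, receptor plus saline, or reporter plus toxin, with identical surgery.
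2. After two weeks of healing, record at least seven days of baseline video-EEG.
3. Treat, and record for four more weeks. Analyze each separately, because later rates can approach background.
4. Compare changes from baseline between groups. If mice already seized, claim at most that ablation worsened epilepsy.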